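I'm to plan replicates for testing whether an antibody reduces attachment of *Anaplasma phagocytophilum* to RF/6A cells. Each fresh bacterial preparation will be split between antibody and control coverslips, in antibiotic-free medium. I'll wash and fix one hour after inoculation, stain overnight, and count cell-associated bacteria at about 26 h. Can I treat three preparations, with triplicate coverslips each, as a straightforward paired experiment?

Variation between preparations is the first worry, but splitting each between both arms takes care of that.

A count made a day after the trigger does give me pause, since turnover can erase an early difference, and replication never repairs such a bias. With this organism, vacuoles in RF/6A cells start releasing progeny at about 18 h. Titration plates fixed at 26 h therefore read about fourfold low unless chloramphenicol goes in at 16 h.

That requires living cultures throughout the wait, however. Mine are fixed at one hour, and nothing matures or exits afterwards, whenever I reach the microscope.

I'll go ahead with the ordinary paired design. I'll average the three coverslips in each arm, calculate an antibody-to-control ratio for each preparation, and report those as three independent replicates.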